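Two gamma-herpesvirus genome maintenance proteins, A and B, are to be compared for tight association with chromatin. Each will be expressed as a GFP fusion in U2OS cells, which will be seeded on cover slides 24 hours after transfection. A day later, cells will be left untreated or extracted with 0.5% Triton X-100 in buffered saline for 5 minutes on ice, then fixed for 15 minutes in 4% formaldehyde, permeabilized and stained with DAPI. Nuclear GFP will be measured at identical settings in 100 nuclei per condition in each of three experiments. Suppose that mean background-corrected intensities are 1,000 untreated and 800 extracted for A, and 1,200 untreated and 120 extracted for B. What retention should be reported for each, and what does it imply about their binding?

Each fusion starts in the nucleus as a mixture of free and bound molecules. Triton opens the membranes, free protein diffuses away, and formaldehyde then fixes what remains. Could five cold minutes leave enough unbound protein, or enough sticky GFP, to mimic binding? Diffusion over nuclear distances takes seconds, and even with slower escape through the nuclear envelope, this treatment normally removes most soluble protein. GFP itself has little affinity for chromatin. B also provides a useful check, since it carries the same tag and loses 90% of its signal. Any general carryover is therefore about 10% at most, far short of explaining A.

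The protein left behind could be held by something other than chromatin, such as insoluble aggregates formed on overexpression. That would have to account for most of A's signal to overturn the reading, and it would usually be evident as very bright clumps unrelated to the DAPI pattern. Nothing described suggests this, and your images will let you check.

Fixation and imaging affect both arms similarly, so their losses largely cancel in the ratio. At the counting step, however, fully extracted nuclei can look untransfected and be skipped if you select by GFP. That would mainly inflate B's retention, so it would tend to understate the difference. Selecting nuclei by DAPI with the same rule throughout avoids it.

I would report 80% retention for A (800/1,000) and 10% for B (120/1,200), an eightfold difference, with each normalised to its own untreated sample. A is largely detergent resistant, consistent with tight chromatin association, whereas B is mostly soluble or loosely bound under these conditions. B may still bind chromatin transiently, and the ratios are not affinities or evidence of direct DNA binding.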